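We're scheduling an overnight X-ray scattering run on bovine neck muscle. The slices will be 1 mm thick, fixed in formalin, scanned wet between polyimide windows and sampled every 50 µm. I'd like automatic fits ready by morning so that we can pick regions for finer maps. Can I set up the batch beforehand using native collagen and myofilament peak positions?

You're applying native expectations to treated tissue, so it matters whether the treatment moves anything. Some do: paraformaldehyde followed by formic acid can blur amyloid plaques in mouse brain sections, possibly through weak fixation.

In muscle, the large shifts come with further processing, such as embedding. Technovit 9100 resin can wipe out collagen peaks, tough as collagen is, yet leave the muscle peaks at about 1.4 times their native q, outside the usual windows.

Your slices stop at formalin and stay wet, which leaves both sets near native. So yes, queue the batch. Fit two Gaussians plus background starting near 0.17 and 0.30 nm⁻¹ for muscle, and the fifth and sixth orders of a 64–67 nm period for collagen.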